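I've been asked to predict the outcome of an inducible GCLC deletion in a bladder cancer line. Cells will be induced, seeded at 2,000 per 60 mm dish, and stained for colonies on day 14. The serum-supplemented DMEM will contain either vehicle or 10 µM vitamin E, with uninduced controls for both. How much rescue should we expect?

Predicting rescue means assuming that a molecule's most celebrated job is the one that keeps cells alive. If another job matters first, a perfectly good inhibitor achieves nothing. Vitamin E covers only ferroptosis, so both induced arms could be nearly bare, and we might wrongly blame the vitamin stock.

GCLC-null pancreatic cancer cells can die largely by apoptosis, unaided by vitamin E. Labs' findings are inconsistent, and ours is another tissue, so I can only suspect that we'll see little rescue.

To find out, I'll add an arm with fresh 3 mM reduced glutathione and 100 µM β-mercaptoethanol, which can support pancreatic clones. Glutathione alone may give only a few days' growth, and its ethyl ester may not restock the cells. I'll also compare vitamin E with 20 µM Q-VD-OPh over 96 hours once glutathione is depleted. If our line behaves similarly, only caspase inhibition should reduce death.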